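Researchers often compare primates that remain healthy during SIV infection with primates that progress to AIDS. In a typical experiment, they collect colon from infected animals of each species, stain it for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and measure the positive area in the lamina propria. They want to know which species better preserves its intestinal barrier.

1. Must the better barrier stain less?

No. Healthy African green monkeys have intact epithelium yet show more of both markers than healthy rhesus, rivaling some chronically infected rhesus.

2. Which comparison is informative?

Compare infected with uninfected animals within each species, judging the change against individual variation. Measure every baseline, since other resistant species may differ.

3. What distinguishes containment from leakage?

Trace epithelial continuity with claudin-3 and stain peripheral nodes for LPS. Stable colonic staining, unbroken epithelium and almost clean nodes, as in green monkeys, mean containment. Rising staining with breaks and spread means leakage.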